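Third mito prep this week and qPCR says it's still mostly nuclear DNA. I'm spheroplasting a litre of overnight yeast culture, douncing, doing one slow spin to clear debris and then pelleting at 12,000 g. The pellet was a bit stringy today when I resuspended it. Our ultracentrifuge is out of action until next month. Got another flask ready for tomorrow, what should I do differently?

The stringiness suggests broken nuclei, with chromatin pelleting alongside your mitochondria. Add a DNase step tomorrow, which needs no ultracentrifuge.

1. Dounce gently, about 10 strokes, in ice-cold buffer with 0.6 M sorbitol.
2. Clear at 1,500 g and then 3,000 g for 5 minutes each, before pelleting at 12,000 g for 15 minutes.
3. Resuspend gently in EDTA-free sorbitol buffer with 10 mM magnesium chloride, 1 mM calcium chloride and 100 µg/mL DNase I. Leave on ice for an hour. Don't freeze first, since only intact mitochondria protect their DNA.
4. Add EDTA to 25 mM and wash twice in sorbitol with EDTA before lysis.

Compare aliquots before and after DNase by qPCR. If mtDNA plummets too, homogenise more gently. If nuclear DNA persists, digest at room temperature.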